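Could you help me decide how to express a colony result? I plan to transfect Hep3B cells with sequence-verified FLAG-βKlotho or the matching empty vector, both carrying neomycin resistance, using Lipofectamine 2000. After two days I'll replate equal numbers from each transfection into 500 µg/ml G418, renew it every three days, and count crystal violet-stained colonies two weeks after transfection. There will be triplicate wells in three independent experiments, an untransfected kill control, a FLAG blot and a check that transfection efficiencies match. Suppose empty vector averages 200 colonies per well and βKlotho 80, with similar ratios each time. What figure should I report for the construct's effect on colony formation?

A colony in this assay comes from a cell that took up plasmid, survived replating, kept expressing resistance and divided enough to be counted. The empty vector passes through the same steps, so it is the right denominator, provided the arms don't differ for an unrelated reason.

One possibility is that the larger βKlotho plasmid delivers fewer resistance genes per microgram or enters cells less readily. To explain your result, that would have to cut the yield of resistant cells 2.5-fold. Matching transfection efficiencies and equal replating make so large a difference unlikely, although they don't measure stable integration directly. It could contribute modestly, so state whether you matched DNA by mass or by moles.

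Another is incomplete selection, since the cells get only about twelve days in G418. Background survivors would have to form tens of colonies per well to shift the ratio much, and a clear untransfected well at the same density excludes that. Some resistant colonies may also lose βKlotho expression, but that would tend to understate suppression, and it doesn't alter the measured effect of the construct.

I would report that the βKlotho construct reduced G418-resistant colony formation to 40% of empty vector, a 60% reduction (80 versus 200 colonies per well). Average the triplicates within each experiment, calculate each experiment's βKlotho-to-vector ratio, and show those three ratios with their mean and spread, alongside the raw counts. No further correction for transfection efficiency is needed if it matches. Describe this as reduced colony formation on βKlotho overexpression in Hep3B cells, since the count alone doesn't distinguish slower proliferation from poorer survival.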